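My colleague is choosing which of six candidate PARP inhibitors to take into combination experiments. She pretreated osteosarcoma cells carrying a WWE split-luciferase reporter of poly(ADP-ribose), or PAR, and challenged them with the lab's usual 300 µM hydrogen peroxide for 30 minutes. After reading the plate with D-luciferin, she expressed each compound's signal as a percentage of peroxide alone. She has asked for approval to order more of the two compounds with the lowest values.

The order should wait, because the reference behind every percentage is unreliable. With a 30-minute challenge, this reporter brightens from around 12.5 to 50 µM peroxide and loses output above that. At 300 µM, wells can be dim despite containing PAR. Little response may remain for a real inhibitor to remove, and a compound that impairs luciferase could come first.

She should repeat the ranking as follows.

1. Titrate peroxide alone in doublings from about 3 to 200 µM, and select a challenge on the ascending slope. It will probably be 25 or 50 µM, but the ceiling is known from only one line.
2. Check that an established PARP inhibitor reduces this response and a PARG inhibitor increases it.
3. Retest the candidates in both reporter cells and matched cells with the nonbinding WWE mutation R163A.
4. Divide mean treated luminescence by mean vehicle luminescence within each line, and compare the ratios at every dose.

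She should favor compounds that remove the reporter's rise while leaving the mutant unchanged. Darkening of both lines counts as interference and cannot be credited as PARP inhibition.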